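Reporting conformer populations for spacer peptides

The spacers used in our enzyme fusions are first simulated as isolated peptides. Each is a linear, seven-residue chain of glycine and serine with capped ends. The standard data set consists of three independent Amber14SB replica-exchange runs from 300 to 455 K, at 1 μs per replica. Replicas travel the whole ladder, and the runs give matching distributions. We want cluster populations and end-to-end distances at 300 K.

1. Accept the agreement as ordinary evidence of convergence. It becomes suspect in small head-to-tail rings, where closure can force adjacent ψ angles to move together and leave every repeat stuck in one basin. These spacers are flexible open chains whose torsions can rotate individually, so extra heating and a mixture of protocols are unnecessary.
2. Trim the initial 10% of each run and extract the 300 K frames, to limit the influence of the starting coordinates.
3. Compare the early and late halves of what remains, as a routine check for drift.
4. Cluster the three runs together so that each state has a single definition. They sample the same model at the same temperature, so the combined fractions estimate its equilibrium populations.
5. Calculate populations and mean end-to-end distance for each run, and give the average and standard error across runs. Successive frames are correlated and would understate the uncertainty.
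6. Show the full distance distribution and name the force field and solvent, because a flexible chain has no single structure and its dimensions depend on the model.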